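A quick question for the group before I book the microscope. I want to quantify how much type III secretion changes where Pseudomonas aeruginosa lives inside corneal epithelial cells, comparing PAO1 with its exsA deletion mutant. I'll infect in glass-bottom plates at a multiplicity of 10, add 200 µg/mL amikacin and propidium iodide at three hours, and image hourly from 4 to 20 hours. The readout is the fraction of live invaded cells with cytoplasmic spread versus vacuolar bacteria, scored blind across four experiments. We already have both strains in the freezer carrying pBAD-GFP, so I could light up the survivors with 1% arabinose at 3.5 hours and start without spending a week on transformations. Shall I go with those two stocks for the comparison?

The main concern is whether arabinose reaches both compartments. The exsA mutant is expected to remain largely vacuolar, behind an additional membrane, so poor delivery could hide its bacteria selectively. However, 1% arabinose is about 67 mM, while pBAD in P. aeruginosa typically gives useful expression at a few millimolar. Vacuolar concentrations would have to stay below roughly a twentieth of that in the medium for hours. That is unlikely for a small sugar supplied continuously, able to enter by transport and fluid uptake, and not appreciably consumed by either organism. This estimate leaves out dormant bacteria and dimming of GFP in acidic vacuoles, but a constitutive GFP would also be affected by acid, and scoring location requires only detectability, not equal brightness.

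Detectability, however, establishes only where the labelled bacteria are. The experiment also assumes that they would have been there without induction. If PAO1 turned out largely vacuolar, the design could not distinguish a small role for secretion from a wild type altered by its label, because every well receives arabinose. Blind scoring and four repeats would preserve that ambiguity.

An untested assumption is not necessarily a false one, and inspection of the protocol goes no further. As a matter of observation rather than deduction, inducing this plasmid can depress both type III secretion and cytoplasmic spread in PAO1, for reasons not established. Host death can remain similar, so propidium iodide would not flag it. The mutant remains vacuolar either way, and the contrast is understated.

The week of transformations is therefore justified for the wild type. PAO1 should carry a secretion-promoter GFP reporter in place of pBAD-GFP, with 1% arabinose at 3.5 hours reserved for the existing mutant stock. The size of the bias is uncertain, so the first session should compare spread in PAO1 under both labels. The final wild-type figures must be reported as describing secretion-expressing bacteria, since vacuolar bacteria with the system off will go unseen.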